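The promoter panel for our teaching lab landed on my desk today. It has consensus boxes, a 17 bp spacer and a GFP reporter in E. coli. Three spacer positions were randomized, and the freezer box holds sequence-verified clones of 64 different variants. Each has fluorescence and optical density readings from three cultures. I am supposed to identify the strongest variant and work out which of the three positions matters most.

Could stronger variants be missing? Near-optimal promoters can kill their hosts before colonies form, leaving a false ceiling and an excess of weakening motifs. That possibility would call for low-activity and promoterless control libraries. However, three positions allow 4³ = 64 sequences, and I have all 64 intact, so none was lost. I will subtract blanks, divide fluorescence by density, rank the replicate means with their uncertainties, and compare the average for each base at each position. The resulting range covers this entire panel.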